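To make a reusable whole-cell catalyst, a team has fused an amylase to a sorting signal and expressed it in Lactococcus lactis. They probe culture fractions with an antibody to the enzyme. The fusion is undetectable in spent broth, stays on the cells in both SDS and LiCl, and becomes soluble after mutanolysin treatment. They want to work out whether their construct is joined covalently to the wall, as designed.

Start from what produces each band. A bonded enzyme stays out of the broth, survives washing and dissolves with the wall. An unbonded enzyme that is gripped or enmeshed firmly enough does likewise, even without sortase. Both states predict this blot, so it establishes only tight association.

The states differ in their need for sortase and in the bond itself. It follows that you should fractionate a motif-mutated fusion, or a host without any sortase, alongside the original, loading equal cell equivalents. Increased release into broth or washes supports anchoring. Identical patterns leave the question open, calling for chemical identification of the linkage.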